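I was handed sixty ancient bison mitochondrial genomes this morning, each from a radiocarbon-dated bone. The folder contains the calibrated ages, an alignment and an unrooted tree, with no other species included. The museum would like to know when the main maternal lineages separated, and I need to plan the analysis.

My habit would be rtt followed by node.dating, but rtt's regression treats related bison as independent and can pick the wrong root. The split times would then be fitted around that mistake. Even with a correct clock, something like a quarter of such fits may fail diagnostics, though I can't assume that figure for ancient DNA.

I'll let the dating model choose the root. I'll convert branch lengths to substitutions and ages to calendar dates, run BactDating's `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, and compare its root with rtt's to see whether the choice matters here.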